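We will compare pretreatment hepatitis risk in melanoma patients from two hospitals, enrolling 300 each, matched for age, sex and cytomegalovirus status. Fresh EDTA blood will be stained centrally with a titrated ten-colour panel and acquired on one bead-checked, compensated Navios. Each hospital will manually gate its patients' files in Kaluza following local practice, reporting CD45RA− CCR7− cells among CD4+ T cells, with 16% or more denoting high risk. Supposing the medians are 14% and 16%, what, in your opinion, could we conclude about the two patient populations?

Matching removes three important sources of variation in memory T cell frequencies, and central staining on one calibrated cytometer should make the raw files comparable. With 300 patients per hospital, a two-point difference could well be statistically significant.

The standardisation ends, however, before the percentages are produced. Each hospital draws its own gates, and both CCR7 and CD45RA have intermediate staining between their negative and positive populations. Competent analysts can place these boundaries differently and obtain results a few percentage points apart from the same file. Here, reassigning just two of every hundred CD4+ cells would account for the entire difference.

A local gating habit also applies to every patient at that hospital. It does not average out with more patients, and because each site analyses only its own files, gating practice cannot be separated from patient population. It could create the gap, conceal a larger one or reverse its direction.

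The risk threshold makes this consequential. A median of 16% puts about half of one hospital's patients in the high-risk category, while a median of 14% puts fewer there. Since the cutoff lies near the middle of both distributions, a small gating offset would reclassify many people without any difference in their biology.

The remedy needs no new blood. All 600 files should be reanalysed, blinded to hospital, using one gating strategy or a checked automated pipeline, ideally matching the method used to establish the 16% cutoff. Having both hospitals gate the same few dozen files would also measure their offset. Any surviving difference would then need comparison with actual hepatitis outcomes.

As reported, these medians do not establish that the two populations differ in either effector memory frequency or hepatitis risk.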